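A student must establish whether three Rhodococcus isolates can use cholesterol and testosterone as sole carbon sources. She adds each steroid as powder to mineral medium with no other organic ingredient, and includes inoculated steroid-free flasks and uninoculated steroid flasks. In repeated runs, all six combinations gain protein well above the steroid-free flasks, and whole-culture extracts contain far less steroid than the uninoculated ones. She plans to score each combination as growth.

Question 1. When can supplying steroids only as powder give a misleading answer?

It can mislead when a culture neither grows nor removes steroid. The strain may have the enzymes but need a carrier for that compound. Such a negative calls for retesting with methyl-β-cyclodextrin and with tyloxapol, because either may succeed where the other fails.

Question 2. Does that concern affect these cultures?

It does not, because every combination reproducibly grew and removed its steroid. Each pair has shown directly that powder was adequate, so she is not inferring anything from solubility or from a different steroid. One positive delivery condition is enough, and flasks with carriers could not overturn her answer.

Question 3. How should she complete the analysis?

She should go ahead as planned. Net growth is protein with steroid minus protein without it, and the fraction removed is 1 − (steroid in culture ÷ steroid in uninoculated control). Growth and removal coincide with no other substrate present, so she scores all six as sole-carbon use and notes that the steroids were supplied as powder.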